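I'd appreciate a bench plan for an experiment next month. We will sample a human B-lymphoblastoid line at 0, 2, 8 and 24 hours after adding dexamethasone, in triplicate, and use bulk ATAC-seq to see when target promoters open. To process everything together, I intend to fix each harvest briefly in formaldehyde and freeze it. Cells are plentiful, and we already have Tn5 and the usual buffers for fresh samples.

Your reagents will do, but run the Tn5 step at 55 °C. With lightly fixed, frozen cells of this kind, that gives around 50% more transcription start site (TSS) enrichment than the 37 °C in a fresh-cell protocol. It works with several buffers and enzyme sources. Leave your fresh-cell protocol as it is, because unfixed nuclei lose enrichment at 55 °C.

At each harvest, give the cells 10 minutes in 1% formaldehyde at room temperature. Quench using 0.125 M glycine, wash and freeze.

On processing day, thaw the pellets and keep them on ice for a 3-minute lysis in resuspension buffer plus 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20. Wash and count the nuclei, then assemble the following for each sample:

- About 20,000 nuclei in 6.6 µl PBS/0.04% BSA
- 10 µl 2X Omni or Nextera buffer
- 0.2 µl 1% digitonin
- 0.2 µl 10% Tween-20
- 2 µl water
- 1 µl Tn5

Hold the tubes at **55 °C for 30 minutes**. Next, pipette in 60 µl Buffer EB made up with 0.067% SDS and 1.33 mg/ml proteinase K. Leave them shaking at 65 °C and 1,000 rpm for 15 hours to remove the crosslinks.

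The following morning, clean up the DNA on columns. Follow the amplification in real time, expecting around 10 cycles, and finish with a 0.4X and then a 1.5X AMPure selection.

When the reads arrive, look at TSS enrichment, fraction of reads in peaks and mitochondrial fraction as a set. The peak fraction is much the same at either temperature, so it won't show what you gained. You will get a larger mitochondrial share and slightly less enhancer coverage relative to promoters, and the enrichment will still fall short of fresh cells.

For timing promoter opening, that is a good trade. Put all four time points through together at 55 °C.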